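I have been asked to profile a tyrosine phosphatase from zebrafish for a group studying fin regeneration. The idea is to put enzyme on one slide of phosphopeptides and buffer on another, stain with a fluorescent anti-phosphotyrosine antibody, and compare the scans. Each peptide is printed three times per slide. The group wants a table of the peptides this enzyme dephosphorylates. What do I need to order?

Each intensity will come from antibody bound to a spot, so anything that reduces binding will look like phosphate removal. Limited evidence from another phosphatase, XopH, suggests that even an inactive mutant may give hits. My triplicate spots share a slide and cannot reveal differences between slides.

I therefore need six slides, two each for buffer, active enzyme and a catalytic mutant, with both proteins at 10 µg/mL for 2 hours. I'll calculate loss as 1 − (treated signal / buffer signal) and use a 70% cutoff throughout, including between the buffer slides.

Buffer hits or disagreeing duplicates would send me back to staining and normalization. If mutant hits recur, I'll try stripping with urea before staining, buffer slides included. Recovered signal would indicate that protein was covering the epitope, while continued loss would mean testing the mutant preparation for activity in solution.

Hits unique to active enzyme will be my candidates. I'll order those as soluble peptides, along with a random non-hit and a known substrate, and list only the ones that yield product by HPLC.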